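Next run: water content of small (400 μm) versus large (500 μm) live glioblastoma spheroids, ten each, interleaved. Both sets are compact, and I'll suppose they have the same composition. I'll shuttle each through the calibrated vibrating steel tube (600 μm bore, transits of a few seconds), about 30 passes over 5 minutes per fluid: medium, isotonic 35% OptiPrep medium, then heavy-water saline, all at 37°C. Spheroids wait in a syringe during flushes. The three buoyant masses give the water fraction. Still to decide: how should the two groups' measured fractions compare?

The larger spheroids have only 50 μm of clearance on each side, against 100 μm for the smaller ones, so they might shed more cells. At an assumed speed of a few centimetres per second, wall shear is roughly a few tenths of a pascal, perhaps a few pascals in the gap, which compact spheroids should tolerate. Losing 1% of the material between weighings would shift the water fraction by roughly half a point. A meaningful group difference would therefore require several percent of extra loss, which is unlikely and would appear as a falling signal magnitude across passes.

Size could also affect the tube's response, since a spheroid nearly filling the bore may not behave like a calibration particle. However, water fraction depends on a ratio of buoyant-mass differences from the same spheroid, so a size-dependent scale factor common to its three weighings cancels.

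Equilibration does not cancel exactly, because it takes about 1.6 times longer in the larger spheroids. Heavy water exchanges with time constants of roughly 4–8 seconds versus 6–13 seconds, both short against five minutes. The resulting difference is at most around a point, and less after any exposure before recording. OptiPrep enters intercellular spaces more slowly, but these are small in compact spheroids, so unequal penetration should contribute only tenths of a point, in the opposite direction.

The two groups should give essentially the same water fraction, probably within about one percentage point. The larger spheroids will have about 1.95 times the total, dry and water volumes, and the smaller ones will show somewhat more scatter.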